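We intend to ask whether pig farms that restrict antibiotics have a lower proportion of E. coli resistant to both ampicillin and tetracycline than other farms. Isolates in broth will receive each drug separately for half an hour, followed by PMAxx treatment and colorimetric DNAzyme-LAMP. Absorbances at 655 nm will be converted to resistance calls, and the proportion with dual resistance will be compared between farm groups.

**Eligible measurements.** The comparison will use only ampicillin readings obtained with PMAxx alone and tetracycline readings obtained with PMAxx plus 1× Gram-negative enhancer. A shared recipe could distort the endpoint. Enhancer throughout can hide ampicillin resistance and undercount dual resistance, whereas omitting it throughout can create false tetracycline resistance and inflate the count.

**Run acceptance.** Each run must correctly classify drug-exposed resistant and susceptible reference strains. Live, heat-killed and no-template controls are also required, but cannot reveal errors that arise only after drug exposure. Results from failed runs will be marked indeterminate, repeated and confirmed by broth microdilution.

**Classification.** Signal-to-noise will be (sample − blank)/(no-template control − blank). Values exceeding the no-template mean plus two standard deviations on that scale will count as resistant.

**Interpretation.** Even with these conditions, roughly one call in eight may disagree with earlier microdilution results, although isolate changes or reference errors could contribute. We will therefore calculate each farm's dual-resistant fraction from accepted runs and report the difference between groups as presumptive.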